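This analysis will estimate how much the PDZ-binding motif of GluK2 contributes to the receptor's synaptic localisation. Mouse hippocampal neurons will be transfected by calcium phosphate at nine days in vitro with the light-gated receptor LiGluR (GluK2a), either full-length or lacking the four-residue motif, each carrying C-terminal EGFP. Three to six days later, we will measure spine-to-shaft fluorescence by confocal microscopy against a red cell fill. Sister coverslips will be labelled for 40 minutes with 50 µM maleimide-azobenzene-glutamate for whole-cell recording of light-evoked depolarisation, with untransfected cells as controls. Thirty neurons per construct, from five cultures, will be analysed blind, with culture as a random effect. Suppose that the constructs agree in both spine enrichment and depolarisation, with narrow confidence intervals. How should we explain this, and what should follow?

Let's draw the two receptor tails. One ends in the four-residue motif followed by EGFP, and the other goes into EGFP without those residues. Now we draw the PDZ domain. It recognises this kind of motif by burying the final side chain and gripping the free terminal carboxylate. In our full-length construct, that carboxylate has become a peptide bond leading into a whole fluorescent protein.

If the tag merely altered expression or gating somewhat, we could live with it, because both constructs carry it. Here, though, it should largely abolish the very interaction we meant to compare. Some PDZ domains accept internal sequences, but those need special structural features that we have no reason to expect here. We are effectively comparing two receptors that both lack a working motif, and narrow confidence intervals only tell us that they are very similar.

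Could the motif also be dispensable? It could, and assembly with endogenous kainate receptor subunits might help either construct reach spines. But we would expect agreement whether the motif matters or not. The recordings don't resolve this, since light-evoked depolarisation reports functional receptors across the cell surface, including extrasynaptic ones.

So we explain the agreement most simply by EGFP masking the motif, and we draw no conclusion about its normal contribution. We should rebuild both constructs with an extracellular N-terminal tag after the signal peptide, leaving the full-length tail with its native end and checking that photoswitching survives. We then test binding to a partner such as PSD-95 or PICK1, expecting the new full-length receptor to bind and both the deletion and the old C-terminal fusion to bind poorly. With that established, we repeat the comparison at modest expression, measuring surface receptor at marked synapses, ideally in neurons lacking endogenous GluK2. Agreement then would be real evidence that the motif contributes little.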